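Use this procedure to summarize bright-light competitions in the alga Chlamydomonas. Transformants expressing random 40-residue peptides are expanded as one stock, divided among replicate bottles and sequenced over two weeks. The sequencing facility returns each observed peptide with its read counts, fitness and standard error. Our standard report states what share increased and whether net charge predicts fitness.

A quick tally of rising sequences can count one ancestor many times, giving a distorted share with an overconfident interval. Its mutant descendants pass read filters, populate every bottle and may form a fifth of all entries.

1. Plot pairwise mismatches, including flanks, or edit distances for unequal lengths. Unrelated peptides differ at roughly 38 positions, so relatives stand out.
2. Build single-linkage families at several cutoffs and choose a stable grouping, which avoids arbitrary boundaries. Otherwise, review alignments and report cutoff sensitivity.
3. Record each family's size and hits to reveal dominant lineages.
4. Select each family's member with the lowest standard error, because selecting the fittest inflates success.
5. Calculate the share and binomial interval from significantly rising representatives over families, since families are the independent draws. Give the sequence total too.
6. Test charge with a family random effect and confirm with representatives, so that one lineage cannot dictate the slope.
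7. Limit conclusions to detectable families, because grouping cannot recover peptides lost before counting.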